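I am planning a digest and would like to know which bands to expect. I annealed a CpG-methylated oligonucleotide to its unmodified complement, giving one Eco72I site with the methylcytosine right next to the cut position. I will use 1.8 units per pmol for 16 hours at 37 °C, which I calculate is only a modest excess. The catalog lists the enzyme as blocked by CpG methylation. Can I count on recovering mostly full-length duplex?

No, you should budget for losing about half. Your duplex is hemimethylated, and Eco72I partly cuts such sites even when the methyl group adjoins the scissile bond. Moving it to the opposite strand will not rescue you. Neither the catalog label nor your unit calculation establishes how this substrate behaves overnight. Expect substantial product bands alongside the full-length band.

Because that estimate is crude, run a pilot before committing your material.

First, obtain both strands with and without the methyl group and anneal all four pairings.

Next, digest equal amounts under your intended conditions. The unmodified pairing should be consumed, while the doubly methylated pairing should stay almost intact. Adjust the conditions if either fails.

Then run a 20% polyacrylamide gel containing 8 M urea. Divide product signal by total signal for each singly methylated pairing to predict its loss. Add a native gel to distinguish double-strand breaks from nicks.

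If you need nearly complete protection, methylate both strands. Repeat the pilot whenever you change the dose, time, flanks or enzyme, even to one recognizing the same site.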